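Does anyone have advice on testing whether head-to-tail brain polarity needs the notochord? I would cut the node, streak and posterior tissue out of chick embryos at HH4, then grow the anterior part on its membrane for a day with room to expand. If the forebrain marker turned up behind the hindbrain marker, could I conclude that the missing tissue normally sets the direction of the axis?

Your cut leaves a slot down the midline. The separated neural plate halves can collide and fold backwards into it, reversing the markers mechanically, so that result would not show lost polarity signals. I suspect the room to expand makes things worse, though the slot could be enough. Push the edges into contact with an eyelash knife, then burn a close ring of spots in the membrane with a 250°C soldering iron. Together these preserve normal order for a day at HH4. Judge polarity only in healed, CHORDIN-negative explants prepared that way.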